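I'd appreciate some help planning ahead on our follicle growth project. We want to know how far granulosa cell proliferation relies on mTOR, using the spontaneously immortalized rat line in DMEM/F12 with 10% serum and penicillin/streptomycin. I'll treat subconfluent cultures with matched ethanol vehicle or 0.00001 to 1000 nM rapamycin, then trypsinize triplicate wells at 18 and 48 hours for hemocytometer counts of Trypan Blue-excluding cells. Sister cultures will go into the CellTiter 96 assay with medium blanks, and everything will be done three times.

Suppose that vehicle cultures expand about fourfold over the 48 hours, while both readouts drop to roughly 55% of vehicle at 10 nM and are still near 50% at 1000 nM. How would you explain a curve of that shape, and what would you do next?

Half of a fourfold expansion means treated cultures still doubled, so average doubling time lengthened from about 24 to 48 hours. Could killing explain that? Nonspecific toxicity should worsen with dose, yet a hundredfold more drug barely changes either readout. The plateau instead fits saturation of FKBP12–rapamycin inhibition of mTORC1, which spares some 4E-BP1 phosphorylation and, initially, mTORC2.

The curve therefore indicates partial cytostasis, with roughly half the proliferation rate being rapamycin-sensitive. Next, compare 10–100 nM rapamycin with an mTOR kinase inhibitor such as Torin 1, measuring EdU incorporation and phosphorylation of S6K, 4E-BP1 and Akt Ser473, to learn whether the remaining growth also needs mTOR.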